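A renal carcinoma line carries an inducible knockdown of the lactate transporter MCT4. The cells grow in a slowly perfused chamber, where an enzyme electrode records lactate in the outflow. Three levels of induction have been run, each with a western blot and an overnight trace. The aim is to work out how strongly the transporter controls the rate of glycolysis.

Measure permeability, P, at each induction level, and compare it with sustained output while tracking intracellular pH (pHi).

The reason is that the electrode reports only a product:

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out).

If P halves, retained lactate can double the bracket and restore J. Blots measure neither factor.

Removing external lactate eliminates the second term. Equilibrate cells containing calibrated cSNARF1 with 30 mM lactate for five minutes, then switch rapidly to lactate-free solution. Protons leave with lactate, so

P = β × initial rate of pHi rise / ([H⁺]in[lactate]in).

Here β is intrinsic buffering capacity, obtained by stepwise ammonium removal, and [lactate]in = 30 mM × 10^(pHi − loading pH).

Plot relative late output against relative P. A flat line indicates compensation, while proportional decline at constant pHi supports export limitation. Slight acidification itself slows glycolysis, so check any pHi fall against uninduced cells perfused at varied pH.

Findings are mixed. Pancreatic cancer lines can compensate, breast cancer and osteosarcoma output can stay depressed, and lactate slows mouse T-cell glycolysis. Test your line with added L-lactate.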